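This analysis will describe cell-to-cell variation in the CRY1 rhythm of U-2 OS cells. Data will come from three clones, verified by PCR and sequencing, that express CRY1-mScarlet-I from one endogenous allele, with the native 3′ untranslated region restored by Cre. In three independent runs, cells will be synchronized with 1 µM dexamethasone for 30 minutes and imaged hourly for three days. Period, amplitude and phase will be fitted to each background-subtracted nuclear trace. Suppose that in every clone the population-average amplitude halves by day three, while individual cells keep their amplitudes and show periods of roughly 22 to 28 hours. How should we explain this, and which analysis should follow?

If I picture myself as one of these cells, I get half an hour of dexamethasone, a medium change, and then three days with only a flash of light each hour. My clock starts near my neighbours' clocks, but nothing resets it again, and we are only weakly coupled. Running at 22 hours, I am more than half a cycle ahead of a 28-hour neighbour by day three.

Could light exposure or ageing medium be wearing me down, or bleaching my tag? To halve the average, that would have to shrink individual oscillations substantially, and mine keeps its amplitude. Could my acute dexamethasone response inflate the first peak? Perhaps slightly, but a large boost would also show as declining single-cell amplitude.

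I next check whether drift is enough. A period standard deviation of roughly 1.5 to 2 hours gives a phase spread of about 0.9 to 1.2 radians by hour 60, leaving roughly half to two-thirds of the average amplitude.

I would therefore explain the damping as desynchronization of sustained cellular oscillators. Next, I would calculate phase coherence over time (the Kuramoto order parameter) for each clone and run, and test whether constant-amplitude oscillators with the fitted periods and starting phases reproduce the decay. Any excess decay would point to cycle-to-cycle phase noise, which I would check against division times.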